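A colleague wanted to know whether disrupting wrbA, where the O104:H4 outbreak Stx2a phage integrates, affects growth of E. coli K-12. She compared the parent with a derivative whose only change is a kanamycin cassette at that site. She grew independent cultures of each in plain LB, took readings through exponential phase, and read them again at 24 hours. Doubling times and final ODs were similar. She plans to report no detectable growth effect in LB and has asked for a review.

Her analysis is appropriate. Early readings and a single endpoint can mislead when K-12 carries the outbreak prophage or a close relative, because such cultures can grow normally and then lose most of their OD in early stationary phase, apparently through induction. Her derivative has only a resistance cassette at the integration site. That prophage is absent, so it cannot induce or lyse the cells, and there is no phage copy ratio to measure.

She should finish the usual comparison. For each independent culture, she should subtract the blank, fit ln(OD) against time over the exponential range, and divide ln(2) by the slope to get the doubling time. Dense final samples should be diluted into the photometer's linear range. She can then give the difference in doubling time and the ratio of final ODs, each with a confidence interval based on biological replicates.

The conclusion can stand as worded. The intervals will show how large an effect she could have missed, and the claim should remain limited to LB under her incubation conditions.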